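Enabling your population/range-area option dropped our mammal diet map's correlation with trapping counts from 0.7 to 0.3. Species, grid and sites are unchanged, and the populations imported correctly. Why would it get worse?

Most likely, the weighting adds more error than it removes, so switch it off for now. Equal weights only bias diet proportions when local abundance is related to diet, and there may have been little bias to fix. Population divided by range area, meanwhile, gives each species one density everywhere it occurs, and mammal densities span orders of magnitude. One abundant vole can therefore set the diet value even in squares where it is scarce. Population estimates are also uneven in quality, and ranges contain very different amounts of unsuitable habitat, so correctly imported numbers can still make poor weights.

The next candidate is a mismatch with what the traps catch. If deer carry weight but you used small mammal traps, or mice dominate but you used cameras, the two datasets describe different animals. Also check the denominator: a global population divided by a range clipped to your study area inflates density, while a national population over a global range deflates it. Species without estimates may also be dropping out.

To separate these, list the five most heavily weighted species at the sites that worsened most, with their implied densities, beside the actual catches. Implausible densities point to the areas or estimates, so recalculate with matching extents in an equal-area projection. Species your traps cannot catch call for restricting both datasets to trappable ones. Commonly caught species with no weight need an estimate, perhaps from relatives of similar size. If the right species appear in the wrong proportions, try square-root weights or published field densities from TetraDENSITY.

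Keep equal weights unless one of these beats them on the same species at sites held out from your tuning. They describe the species present, but can also be your best estimate for individuals. Abundance may well vary with diet in mammals, so compare log catches among diet groups within sites. A strong difference means the map underrepresents the diets of common species.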